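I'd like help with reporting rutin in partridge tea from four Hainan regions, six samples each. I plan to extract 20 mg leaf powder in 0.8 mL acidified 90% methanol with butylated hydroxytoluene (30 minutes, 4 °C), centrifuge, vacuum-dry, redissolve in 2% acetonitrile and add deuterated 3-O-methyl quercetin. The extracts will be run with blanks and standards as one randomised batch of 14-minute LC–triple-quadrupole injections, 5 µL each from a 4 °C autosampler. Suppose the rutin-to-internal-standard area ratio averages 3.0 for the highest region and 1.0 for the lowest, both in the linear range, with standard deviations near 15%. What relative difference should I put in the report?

The same internal standard is added to every sample and both responses are linear, so the area ratios can be compared directly. Could instrument drift produce this gap? Your 24 samples take under six hours, plus blanks and standards, and drift over that time is typically in the region of 5 to 15%. The internal standard corrects some of it, and randomisation spreads the rest across regions, where it is already included in your scatter. It cannot plausibly create a 200% difference.

With six samples per region and 15% standard deviations, the ratio has a standard error near 9%. Report rutin as about threefold as abundant in the highest region as in the lowest (200% higher), with a rough 95% confidence interval of 2.5- to 3.6-fold.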